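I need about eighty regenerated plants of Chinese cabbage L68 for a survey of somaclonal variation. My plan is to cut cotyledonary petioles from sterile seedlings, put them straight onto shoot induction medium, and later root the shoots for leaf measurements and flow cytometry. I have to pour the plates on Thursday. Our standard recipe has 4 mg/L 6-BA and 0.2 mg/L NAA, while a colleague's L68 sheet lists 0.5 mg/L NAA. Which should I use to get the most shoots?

The higher figure has a proper use, so I should think about when it applies. Inoculation with Agrobacterium and co-cultivation together cost roughly one to two thirds of the shoots, even in accessions that regenerate well. For inoculated L68 at 4 mg/L 6-BA, raising NAA from 0.2 to 0.5 mg/L gives about a quarter more shoots. With GV3101 and no antibiotic selection, germinating the donor seedlings on 50 µM tenoxicam also recovers part of the loss, although giving it during co-cultivation or shoot induction does nothing for the count. If I were transforming, I would tune auxin on inoculated explants and compare that germination treatment with solvent, counting independent transgenic shoots.

My petioles, though, go directly from the seedling to the shoot medium. They are never dipped or co-cultivated, so I have no such loss to recover. For uninoculated L68, the usual 0.2 mg/L NAA is right, and 0.5 mg/L nearly halves the shoots. Borrowing my colleague's figure would mean cutting almost twice as many explants for the same number of plants.

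That leaves me with the ordinary procedure.

1. I will surface-sterilise the seed and germinate it for 4–5 days on our normal medium.
2. I will prepare shoot induction medium with 4 mg/L 6-BA and 0.2 mg/L NAA.
3. I will cut the cotyledonary petioles, keeping the seedling's apical bud out so that I don't mistake its growth for regeneration.
4. I will plate them immediately and number each explant, since the survey needs to know which plants share an origin.
5. I will count shoots after 25–30 days and move enough to rooting medium to leave some spares beyond my eighty.

On Thursday I am pouring the standard recipe, with 0.2 mg/L NAA.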